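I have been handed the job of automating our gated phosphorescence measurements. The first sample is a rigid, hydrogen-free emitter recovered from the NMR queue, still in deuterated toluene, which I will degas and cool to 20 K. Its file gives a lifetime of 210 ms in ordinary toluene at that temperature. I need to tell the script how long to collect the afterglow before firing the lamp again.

I should allow for a lifetime near 290 ms, then measure it in this tube. Deuterated surroundings can slow triplet decay even when the emitter lacks hydrogen, whichever instrument watches it. With a total rate below 5 s⁻¹, shedding about 1 s⁻¹ matters, so timing copied from the file could clip the tail. I will collect for 1.5 s, about five lifetimes, and flash every 2 s. The expected gain of roughly a third is weakly supported, so I will reset both timings from my fit and check that doubling the wait changes nothing.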